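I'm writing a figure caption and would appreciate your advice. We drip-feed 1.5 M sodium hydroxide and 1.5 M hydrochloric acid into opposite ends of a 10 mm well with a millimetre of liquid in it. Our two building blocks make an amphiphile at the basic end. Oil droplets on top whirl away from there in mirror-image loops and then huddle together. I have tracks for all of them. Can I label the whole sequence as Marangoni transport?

Not yet. Acid and base that strong can make those loops by themselves, perhaps by sinking and spreading, so their direction does not identify the cause. Run the well once without each building block, using identical feeds, filling and pump settings. Compare two-minute average flow maps, including speeds, and judge huddling separately. If the loops appear both times but the droplets stay scattered, your caption should say that circulation occurs without the amphiphile and huddling requires it. Call buoyancy only a possibility until you have tested it by matching densities.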